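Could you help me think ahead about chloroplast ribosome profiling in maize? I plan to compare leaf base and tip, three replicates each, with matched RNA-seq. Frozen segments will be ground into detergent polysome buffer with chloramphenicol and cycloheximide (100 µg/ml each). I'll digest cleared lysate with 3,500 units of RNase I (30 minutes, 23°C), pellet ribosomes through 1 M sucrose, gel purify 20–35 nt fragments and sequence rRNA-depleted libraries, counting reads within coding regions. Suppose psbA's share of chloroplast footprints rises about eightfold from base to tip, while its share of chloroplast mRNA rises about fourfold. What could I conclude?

What I would physically be counting is RNA that survives RNase I, pellets through sucrose and measures 20–35 nt. Ribosomes produce such fragments, but chloroplast RNA-binding proteins, particularly PPR proteins, protect similarly sized pieces. Could those mimic a rise in translation?

If psbA's ribosome loading per message were unchanged relative to other genes, I would expect its footprint share to rise about fourfold with its mRNA. To reach eightfold, non-ribosomal fragments would have to supply roughly half the psbA counts at the tip while contributing little at the base. That seems unlikely. Small protein–RNA complexes pellet poorly through 1 M sucrose, most stable PPR footprints lie outside coding regions, and psbA yields abundant real footprints in green tissue. Contaminants would appear as a few sharp stacks, whereas ribosomes should cover the reading frame with three-nucleotide periodicity. I can check that in the same data.

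Next I wonder whether ribosomes could accumulate without making more protein. Slower elongation would do that, so footprints strictly measure occupancy. Freezing and chloramphenicol should limit movement after harvest, and a tip-specific pause large enough to double the count would be conspicuous. Because psbA loading responds quickly to light, I would freeze both segments promptly under the same illumination.

Finally, both measurements are shares. Dividing eight by four gives a change relative to the chloroplast pool, whose overall translation may itself differ along the leaf.

I would conclude that psbA's relative ribosome occupancy per mRNA, conventionally called translational efficiency, is about twofold higher at the tip. Its growing share of chloroplast translation mainly reflects the fourfold rise in mRNA share, with an additional twofold translational contribution. That reading stands, although it does not give an absolute rate of D1 synthesis.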